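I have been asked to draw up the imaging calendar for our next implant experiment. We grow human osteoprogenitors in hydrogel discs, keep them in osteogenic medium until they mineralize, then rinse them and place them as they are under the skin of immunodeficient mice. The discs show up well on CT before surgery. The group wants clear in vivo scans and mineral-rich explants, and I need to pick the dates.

Mineral formed in culture can disappear under mouse skin when no osteoinductive factor is added. Our discs get none, so waiting for a stronger signal could leave me nothing to measure. I should expect visible mineral for about three weeks and little or none from about week 5. I will scan at weeks 1, 2 and 3 and collect explants by week 3. The evidence for this timing is thin, so I will first scan a few mice weekly through week 5. If we need lasting mineral, I will add BMP-2 at implantation.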